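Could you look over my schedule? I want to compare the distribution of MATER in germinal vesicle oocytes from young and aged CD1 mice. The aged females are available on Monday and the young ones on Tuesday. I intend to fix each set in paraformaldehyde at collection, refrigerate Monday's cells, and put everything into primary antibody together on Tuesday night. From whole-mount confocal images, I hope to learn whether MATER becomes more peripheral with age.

Stain each set on the day you collect it, with just one hour in primary at room temperature. Leaving these oocytes in antibody overnight gives MATER an artificial cortical ring. An overnight wait before staining can give lattice proteins that ring as well, and since only your aged cells would wait, storage could pass for an effect of age.

On both days, fix for 30 minutes in 4% paraformaldehyde, wash, and permeabilize for 30 minutes in 0.5% Triton X-100. Give three five-minute washes in PBS with 1% BSA and 0.5% normal goat serum. Follow with the hour in primary, a wash, an hour in secondary at room temperature, and a final wash before mounting.

Not every lab gets the same result, so collect extra young oocytes as a check. From Tuesday's fixed batch, stain some overnight and hold others in buffer for a one-hour stain on Wednesday, keeping the confocal settings unchanged. Compare ages using only the same-day preparations, and verify any peripheral enrichment in sections before attributing it to aging.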